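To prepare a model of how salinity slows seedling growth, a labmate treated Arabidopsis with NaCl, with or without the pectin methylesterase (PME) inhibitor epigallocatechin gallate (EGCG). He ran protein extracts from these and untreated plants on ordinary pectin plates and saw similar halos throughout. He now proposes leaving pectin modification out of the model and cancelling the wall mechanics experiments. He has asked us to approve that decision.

These plates cannot justify the cancellation. Extraction replaces the enzyme's surroundings, so both stimulation by salt and inhibition by EGCG can vanish before the assay starts. Salt appears to act on PME already in the wall. He should do the following, giving priority to the supplemented gels and the wall blots.

1. Make at least three independent extracts per treatment in 500 mM KCl, avoiding NaCl. Keep loaded buffer volumes equal, because potassium also affects PME.

2. Cast gels of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Add water, 100 mM NaCl, or 100 mM NaNO₃ to test the need for chloride. Also cast gels with 50 µM EGCG or 5 mM CaCl₂, each with and without NaCl. Both additives should lower activity.

3. Load 5 µg protein from each extract on every gel type, alongside boiled extract to reveal staining artefacts. Incubate overnight at 37°C, stain with ruthenium red, and compare areas within each extract. Include a NaCl dose series, as the base gel holds roughly 100 mM sodium.

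4. Compare the plant treatments on unsupplemented gel, reading this solely as extractable activity.

5. Prepare alcohol-insoluble residue from untreated seedlings and those given 24 hours of salt, alone or with EGCG or calcium. Boil 2–3 mg twice for an hour in 250 µL water, pool the supernatants, and spot 5 µg total sugar on nitrocellulose. Include control aliquots de-esterified with Na₂CO₃ at pH 11. Probe with 2F4 plus LM18 or JIM5, since LM19 and LM20 may miss the change.

Pectin modification should stay in the model if salt gels give larger halos, extractable activity holds steady, and the co-treatments lessen wall de-esterification. Even then, activation in the plant is inferred from whole seedlings at one concentration, leaving tissue, isoform and sodium specificity unresolved.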